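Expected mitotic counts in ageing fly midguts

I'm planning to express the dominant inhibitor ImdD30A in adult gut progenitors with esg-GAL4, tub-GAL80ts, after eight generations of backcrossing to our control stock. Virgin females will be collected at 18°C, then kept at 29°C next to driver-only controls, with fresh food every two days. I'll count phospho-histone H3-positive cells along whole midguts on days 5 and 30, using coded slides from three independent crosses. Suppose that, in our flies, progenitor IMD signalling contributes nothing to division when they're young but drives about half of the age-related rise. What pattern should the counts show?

I'm counting cells caught in mitosis, so I expect few in a young, unchallenged midgut and many more after 30 days at 29°C, when the flies are well aged. The inhibitor should remove only the IMD-dependent part of that increase.

Could a month of mutant protein expression reduce stem-cell numbers or division by itself? Driver-only controls wouldn't reveal that. To mimic the predicted result, though, the burden would have to spare young guts and then remove about half the extra mitoses in old ones. ImdD30A is a cleavage-resistant version of a signalling adaptor, and I see no particular reason for it to be that toxic. Relish knockdown would be a useful independent check on attribution, but this doesn't change my prediction.

I also wonder whether fresh food every two days could keep bacterial loads so low that the age-related rise disappears. Frequent transfers can reduce commensals, but these flies aren't germ-free, both genotypes are treated alike, and ageing guts generally control their bacteria less well. That might alter the size of the rise, but is unlikely to abolish it.

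So I expect similarly low counts in both genotypes on day 5, and an increase in both by day 30, with the ImdD30A flies rising about half as much. Purely as an illustration, if controls go from 4 to 40 positive cells per midgut, the inhibitor flies should go from 4 to about 22. That is an age-by-genotype interaction, with old inhibited guts lying midway between young and old controls.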